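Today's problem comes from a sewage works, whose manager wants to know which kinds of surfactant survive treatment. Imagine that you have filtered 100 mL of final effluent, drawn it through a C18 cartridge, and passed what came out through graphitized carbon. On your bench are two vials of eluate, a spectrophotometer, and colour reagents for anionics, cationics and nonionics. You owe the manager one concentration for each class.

You may be tempted to tip one vial into the other. Consider what the cartridges have done for you, though. Anionics are mostly in the C18 vial, cationics are mostly in the carbon vial, and nonionics are in both.

That matters because these colour reactions respond to their neighbours. Even a minority of anionics weakens the cationic signal, and an excess can wipe it out. Meanwhile, plentiful cationics can make a cobalt thiocyanate test report double or triple the true nonionic level.

So do your combining on paper. Dry the vials separately and redissolve each in an accurately known volume of water, around 4 mL. Measure all three classes in each, as the separation is never complete. Turn the six blank-corrected absorbances into concentrations. For every class, multiply each concentration by its extract volume, add the pair, and divide by your 100 mL.

Those error sizes rest on only a few model surfactants, so never use them as corrections. Take a mixed standard through the entire procedure, report your own recoveries, and expect your cationic figure to run low.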